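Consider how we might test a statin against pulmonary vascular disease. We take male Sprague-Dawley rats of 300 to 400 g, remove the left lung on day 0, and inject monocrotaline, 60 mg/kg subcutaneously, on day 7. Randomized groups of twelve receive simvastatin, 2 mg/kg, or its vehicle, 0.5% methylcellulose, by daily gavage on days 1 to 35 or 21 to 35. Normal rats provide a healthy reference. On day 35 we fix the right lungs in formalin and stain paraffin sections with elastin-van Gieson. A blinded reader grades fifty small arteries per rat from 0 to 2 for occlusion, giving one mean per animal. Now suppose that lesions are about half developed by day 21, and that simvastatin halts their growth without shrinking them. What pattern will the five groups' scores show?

Let's draw the time course first. Removing the left lung sends the whole cardiac output through the right, monocrotaline injures its endothelium, and neointima grows. If simvastatin freezes that growth, each treated group keeps whatever lesions it had when dosing began: essentially none on day 1, and about half the final burden on day 21.

Now suppose we got the wrong pattern despite clean normals and badly diseased vehicle rats. Could gavage itself have shifted the disease baseline? It would have to rival pneumonectomy plus monocrotaline, which is implausible for brief handling and a little unabsorbed methylcellulose. Each drug schedule also has its own vehicle group, so we carry any small effect on both sides of the comparison.

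What those controls could miss is which rats reach the microscope. If the sickest die early, we score milder survivors and understate the benefit. But erasing a twofold difference would take heavy, selective losses. Four weeks after monocrotaline we might lose a few vehicle rats, which would narrow the gap without reordering the groups.

So we expect normal rats near zero, and the day 1 to 35 simvastatin group at or slightly above them. Both vehicle groups will be highest and similar to each other. The day 21 to 35 simvastatin group will sit between, at roughly half the vehicle score, allowing for the coarse scale. That intermediate score reflects arrest, and we would need a group killed on day 21 to distinguish it experimentally from regression.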